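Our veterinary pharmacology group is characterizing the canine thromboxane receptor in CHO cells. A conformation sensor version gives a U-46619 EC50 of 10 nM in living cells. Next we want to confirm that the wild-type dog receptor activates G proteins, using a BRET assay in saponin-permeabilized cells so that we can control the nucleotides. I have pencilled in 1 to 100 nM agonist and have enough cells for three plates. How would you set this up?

Build the experiment to accommodate an EC50 near 300 nM. Once cells are opened, prostanoid receptors often lose affinity, and a roughly 30-fold drop in potency is plausible in this kind of assay. Your 100 nM dose would then produce only a quarter of the maximum. Even an unamplified sensor's EC50 may not transfer, however carefully you match buffers.

Applying this to a dog receptor in CHO cells is an extrapolation from one group's HEK293-derived systems, and other groups' results are mixed. You will need to measure the shift yourself.

First, make eight dilutions at 3, 10, 30, 100, 300, 1,000, 3,000 and 10,000 nM, provided the agonist stays dissolved. These cover both an unchanged and a much weaker response.

Second, titrate GTP around 1 µM. Subtract the response to GTP alone, and verify that apyrase abolishes signalling. Low GTP can stabilize receptor–G protein complexes and may hide an affinity loss.

Third, give a few wells 100 nM agonist followed by a saturating addition. Express the first response as a fraction f of the final one, and estimate EC50 as 100 nM × (1 − f)/f, assuming a Hill slope of one. For example, f = 0.25 gives 300 nM. Adjust the dilutions around your estimate.

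Fourth, run the full curve with intact and permeabilized sensor cells beside it. That pair separates the effect of opening the cells from the change of readout. Require a plateau in each before normalizing.

Fifth, review the raw baselines and signal windows. An unresponsive preparation may already be active, so higher doses may not recover a curve.

Last, test any apparent affinity change using antagonist Schild plots or exponential washout rates in the two sensor preparations. State the preparation for every value, and include the GTP concentration for the BRET results.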